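# Single-cell genotyping can report less editing than bulk where long deletions are common

At a Cas9 target that yields many long deletions, a site in PDCD1 in primary human T cells, droplet single-cell amplicon sequencing with Tapestri reports substantially less editing than bulk amplicon sequencing of the same population. The gap in edited alleles reaches roughly 25 percentage points, and deletions longer than about 40 bp are scarcer in the single-cell data. If you size a single-cell experiment from the bulk editing rate at such a target, you risk getting far fewer cells called as edited than you planned. Missed alleles can also distort calls of whether one or both gene copies are edited.

Most targets agree between the assays, so a panel that looks sound overall does not vouch for each site. The warning sign is a large share of long deletions in the bulk reads, as can happen when Cas9 cuts near microhomologies, the short repeats that promote deletions during repair. The 40 bp figure describes the affected deletions and is not a measured detection limit.

One possible reason is that deletions shorten the single-cell PCR product, which is then recovered poorly. Alternatively, the variant caller may miss long deletions whatever the product length, or bulk PCR may overcount them. The gap alone does not tell you which assay is right. How far the effect extends to other guides, cell types, platforms or callers isn't established.

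## What to do

Before a large single-cell run, put one edited pool through both assays and compare each target's indel-length histograms, expressed as fractions of all alleles. A single-cell shortfall confined to long deletions, beyond replicate scatter, means your target is affected.

For an affected target, size the experiment from the single-cell rate in that pilot. Sequencing more cells gives more edited calls but does not close the gap. If you need the long deletions counted, first try a redesigned amplicon and repeat the comparison, since a longer amplicon is no guarantee of agreement.

Where long deletions are rare in the bulk reads, or the two histograms match, the bulk rate is a reasonable planning figure for edited alleles. Where they are common and you have no pilot yet, plan around the fraction of all bulk reads that carry small indels. This is an uncalibrated starting point that assumes every long deletion is missed, so it may oversize the experiment. Until you have compared the assays at such a target, budget for fewer edited calls than bulk predicts, and do not take a low single-cell rate alone as proof of poor editing.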